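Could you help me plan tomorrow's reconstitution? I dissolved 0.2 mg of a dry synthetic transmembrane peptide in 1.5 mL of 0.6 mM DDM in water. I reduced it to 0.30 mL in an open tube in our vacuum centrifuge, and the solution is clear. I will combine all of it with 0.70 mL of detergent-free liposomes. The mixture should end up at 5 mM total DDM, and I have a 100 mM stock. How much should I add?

Add about 43 µL of stock, treating all your original DDM as still present.

That assumption needs care when a sample is concentrated through an ultrafiltration membrane. Detergent can then leave in the filtrate, to an extent that depends on the device and starting concentration and cannot be predicted from micelle mass and cutoff. Your sample lost its volume by evaporation. There was no membrane or filtrate, and DDM is not volatile, so ordinary bookkeeping applies and you need no retention calibration.

1. Calculate the amount you started with. Multiplying 0.6 mM by 1.5 mL gives 0.90 µmol of DDM. In 0.30 mL, this is 3.0 mM, the expected fivefold increase.

2. Use that amount as your total. The peptide went in dry, so any DDM now bound to it came from the same 0.90 µmol. Adding an allowance for bound detergent would count it twice.

3. Recover the whole sample. Gently run the liquid over the tube wall to pick up anything that dried there, then spin briefly to collect it. Avoid making foam.

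4. Find the mixture volume before the top-up. Your 0.30 mL of peptide and 0.70 mL of liposomes make 1.00 mL, and the liposomes contribute no detergent.

5. Calculate stock volume = (target concentration × mixture volume − amount present) / (stock concentration − target concentration). This gives (5 × 1.00 − 0.90) / (100 − 5) = 0.043 mL. Subtracting the target in the denominator allows for the volume that the stock adds.

6. Combine the liposomes, 43 µL of stock and the peptide, and mix gently. As an arithmetic check, 5.2 µmol in 1.043 mL is 5.0 mM.

You can then continue with your normal incubation and detergent removal, basing the latter on 5.2 µmol of DDM.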